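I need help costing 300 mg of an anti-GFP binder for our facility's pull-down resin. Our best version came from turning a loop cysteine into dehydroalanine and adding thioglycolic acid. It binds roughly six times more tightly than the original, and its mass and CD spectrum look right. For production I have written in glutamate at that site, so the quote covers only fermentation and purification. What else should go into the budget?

Add the cost of expressing the cysteine precursor and modifying all of it, because your sixfold gain may disappear with glutamate. Addition to dehydroalanine yields D and L residues, while expression yields only L. Tighter binding could come from the D form or from an altered loop, and your mass and CD data rule out neither. Evidence on how often this happens is sparse, so fund a pilot first.

In that pilot, titrate the original, the adduct, the glutamate mutant and the chemically treated glutamate mutant together. The last checks for an effect of processing alone. Use the cheaper quote only if the untreated mutant matches the adduct. It could be worse than the original.

Otherwise, cost reagents for reduced, desalted protein at 75–100 μM. Allow 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C, then 500–1,000 equivalents of thiol for about an hour. These are small-scale conditions, so include LC-MS time and handling losses. Include a binding assay for every batch too, as the D/L ratio could shift without changing the mass.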